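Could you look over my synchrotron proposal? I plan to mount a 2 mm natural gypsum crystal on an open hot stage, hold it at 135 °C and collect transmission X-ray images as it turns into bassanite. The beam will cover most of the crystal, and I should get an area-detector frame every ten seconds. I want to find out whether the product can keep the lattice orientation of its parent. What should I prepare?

Following one big crystal is the customary design, but it can miss the inheritance you are looking for. Heated millimetre crystals of one pure natural gypsum give bassanite that is unoriented in bulk, whereas the same material ground beforehand gives grains that diffract locally as single crystals. Be ready for rings on your stage too, however fast you collect frames.

Prepare an electron diffraction experiment first. Grind an offcut to micrometre size, then heat it for 1 hour at 130 °C. Sieve below 35 µm, sonicate for 20 seconds in absolute ethanol and deposit on carbon-coated grids. Probe areas about 400 nm wide in several grains at 200 kV, staying within about 3,400 electrons/Å². Discard beam-damaged patterns, which show calcium oxide rings or, along [010], lack the weak h0l spots with odd l.

Single-crystal bassanite patterns would support inheritance in small grains only. To state an orientation relationship, you would have to index one grain before and after conversion. Put the powder work in the proposal, and use the beamtime for conversion rate and average texture.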